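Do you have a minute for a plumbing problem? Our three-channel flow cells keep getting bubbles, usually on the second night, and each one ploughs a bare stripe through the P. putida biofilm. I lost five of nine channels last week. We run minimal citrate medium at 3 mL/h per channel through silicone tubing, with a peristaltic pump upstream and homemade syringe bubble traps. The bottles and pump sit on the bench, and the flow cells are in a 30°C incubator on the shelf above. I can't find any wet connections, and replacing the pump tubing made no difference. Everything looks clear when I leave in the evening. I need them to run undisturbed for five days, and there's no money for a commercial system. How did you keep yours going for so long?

I haven't run a rig myself, but my best bet is that your medium is releasing dissolved air as it warms from bench temperature to 30°C. Having the flow cells up high lowers the pressure and encourages this, and bubbles can take a day or two to grow and break loose.

I'd work through these causes in order.

- The medium is warming after the traps. Keep the bottles at 30 to 32°C in the incubator or a water bath, and move the traps inside, just before the flow cells. After autoclaving, let the medium cool only to that temperature, and never top up with cold.
- The channels are under suction. A waste line hanging down siphons, drawing air through silicone and joints without any wet leak. Raise the waste outlet 10 to 20 cm above the flow cells, and lift the feed bottles to pump level or higher. Check that their vent filters are dry, since a blocked one builds a vacuum.
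- The traps are running out of capacity. Use upright 5 or 10 mL syringes, start them nearly full of liquid, and make sure the caps seal and the outlets draw from the bottom.

To tell these apart, mark the trap levels tonight and inspect the tubing with a torch tomorrow. Bubbles starting inside the incubator point to warming, bubbles before the pump suggest a vent or inlet fitting, and an emptied trap needs more capacity or a better seal.

All three fixes are nearly free, so I'd make them together and run sterile medium for three nights before inoculating. Prime quickly and tap out every small bubble, since those seed the big ones.

If it continues, move the whole rig into a 30°C room if you have one, or add a second trap. Tilting the outlet ends upwards also helps small bubbles leave before they grow.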